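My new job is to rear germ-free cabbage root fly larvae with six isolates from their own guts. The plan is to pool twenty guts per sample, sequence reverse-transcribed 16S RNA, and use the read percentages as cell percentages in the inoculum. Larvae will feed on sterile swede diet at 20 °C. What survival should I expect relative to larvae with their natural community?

I'm being asked to count organisms by something they contain in unequal amounts. Any such census favours those that contain most, and a population rebuilt from it will have too many of them.

Here that means taxa rich in ribosomes. RNA could exaggerate the leader or put a different genus first, so survival may fall short and I might blame the isolates. In the related onion maggot, RNA-based ratios can give poorer survival than germ-free rearing, while the same strains do well in DNA-based ratios. The reason for the harm is unknown and reports elsewhere are mixed, so for my fly this is only a suspicion.

I'll default to DNA for the recipe. To check, I'll sequence both templates from the same pools and compare leading taxa at equal read depth. If they disagree, I'll try both mixtures at one total dose beside natural-community and germ-free dishes, scoring survival and weight. Should either do poorly, my first adjustment will be less of its dominant member.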